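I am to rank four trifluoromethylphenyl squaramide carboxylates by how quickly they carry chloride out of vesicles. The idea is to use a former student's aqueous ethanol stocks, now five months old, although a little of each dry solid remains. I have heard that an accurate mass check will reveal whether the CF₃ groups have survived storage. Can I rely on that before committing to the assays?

Without it, I risk crediting transport rates to the wrong molecules. A related urea carboxylate's aryl CF₃ becomes COOH over weeks in this solvent. That makes my squaramides suspects, though they could be fine.

The signature itself is dependable, since this replacement always subtracts 23.998 Da. I will run each stock beside its solid by high-resolution negative electrospray and look for that new ion. Its absence addresses only this reaction, so I will check general purity by HPLC too. Stocks passing both go into the assay, and I will remake the rest.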